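Can a neuron stop firing and still appear active? Fly memory neurons expressing the channel NaChBac for several days lose nearly all their spikes, yet their axonal calcium responses can look normal. Slow depolarisations probably let calcium in instead. Whenever two processes can generate one signal, losing either may leave little trace.

Consider a case from yeast.

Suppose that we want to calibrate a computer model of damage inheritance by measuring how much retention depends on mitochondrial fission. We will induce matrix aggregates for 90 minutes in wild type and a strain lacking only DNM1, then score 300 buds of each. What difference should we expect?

Retention, like the calcium signal, has more than one source. Fission corresponds to spiking, and the substitute is the net that fusion weaves when nothing divides mitochondria. Aggregates accumulate there, so expect little difference, or even cleaner mutant buds. The model would assign fission a zero or negative contribution.

Calibrate against dnm1Δ fzo1Δ instead. It keeps a tubular shape and should show slower clustering and greater inheritance. Add dnm1Δ mgm1Δ, believed to have a discontinuous matrix, to assess residual clustering by that path. Delete DNM1 first in both, compare cells with equal starting aggregate counts, and enter the measured effect as that of fission and fusion together.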